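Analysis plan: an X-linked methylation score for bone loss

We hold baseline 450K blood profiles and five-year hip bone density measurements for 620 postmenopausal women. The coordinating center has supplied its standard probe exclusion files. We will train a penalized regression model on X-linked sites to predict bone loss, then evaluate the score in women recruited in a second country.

Before training, we will join each exclusion file to the manifest and count unique probes per chromosome. Array-wide rates cannot establish X losses, since the Chen 2013 polymorphic list, unlike its cross-reactive partner, omits both sex chromosomes. Unscreened probes could let the score learn genotypes that transfer poorly between populations. We will treat zero X entries as missing coverage and use a recent annotation with verified X entries, expecting approximately 150–180 X exclusions at minor allele frequencies above 1%. We will report its version, threshold and actual removals.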